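**Where does a signal go when a model has no place for it?**

Consider estimating how common dengue is at a new hospital from blood measurements alone. Some methods allow only the proportion of cases to differ from the original hospital. They can read substantially high, probably because every other difference between the patients must be expressed through that proportion.

Or consider following protein unfolding with an optical signal from all its helices. If the analysis allows just one all-or-none transition, securing a loose helix can register as a large gain in overall stability, probably because separate transitions blend together. In each example, the answer collects effects that belong elsewhere.

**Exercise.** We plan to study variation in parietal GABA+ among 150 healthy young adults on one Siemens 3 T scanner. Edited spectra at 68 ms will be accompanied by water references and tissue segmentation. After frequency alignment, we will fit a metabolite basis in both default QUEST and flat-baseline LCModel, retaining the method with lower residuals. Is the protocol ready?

**Solution.** The selection rule treats closeness of fit as accuracy, although both candidates lack known contributions. A model can then win by mislabelling them.

Macromolecules and a nearby 3.2 ppm feature correspond to the patient differences and the loose helix, while GABA corresponds to prevalence or stability. QUEST probably widens GABA over both signals, so it is likely to win while overestimating GABA+ and following individuals less faithfully. LCModel leaves conspicuous peaks but largely excludes the unwanted feature.

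Replace the rule before starting. Inspect the mean fitted components, and distrust GABA that spans 3.2 ppm. Unlike dengue, GABA+ has no confirmatory test here, so use a proxy: grey matter contains more GABA than white. Rank-correlate each method's water-referenced estimates, without tissue correction, against grey matter fraction, excluding bivariate outliers. Bootstrap subjects to compare the correlations, and distrust a clearly weaker method however clean its residual.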